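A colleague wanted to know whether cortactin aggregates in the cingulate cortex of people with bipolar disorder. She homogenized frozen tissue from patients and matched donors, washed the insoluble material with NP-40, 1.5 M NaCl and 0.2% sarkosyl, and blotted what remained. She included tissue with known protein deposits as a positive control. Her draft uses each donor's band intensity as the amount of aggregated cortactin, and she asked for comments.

First make a harsher pellet, adjusting the washes on spare tissue until actin is undetectable while a known aggregate remains. Compare the donors using that preparation. Cortactin binds F-actin, which survives her present washes, so her bands may mostly represent working protein. Losing that large pool could halve the signal even while scarce aggregates become more common. Her positive control cannot expose this, because mild and harsh preparations both recover deposits. Until then, she should describe any decrease as possible loss of cytoskeleton-bound cortactin, with aggregation unresolved and possibly increased.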